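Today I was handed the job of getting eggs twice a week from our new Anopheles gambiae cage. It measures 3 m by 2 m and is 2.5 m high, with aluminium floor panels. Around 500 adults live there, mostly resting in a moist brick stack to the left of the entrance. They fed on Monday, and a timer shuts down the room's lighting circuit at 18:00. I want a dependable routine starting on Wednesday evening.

What will a gravid female encounter after 18:00? She will have 6 m² of reflective aluminium and about 0.02 m² of dish, roughly a third of one percent of the floor. Under those conditions this species often lays on the panels, presumably taking them for water. My small-cage habit of leaving everything dark could waste eggs and make a healthy colony look unproductive.

The dish needs its own dim light all night. Extending dusk would not do the same job, since it would not make the dish stand out.

Here is my plan.

1. I will find a cool lamp and a socket that stays live after 18:00. The room cycle can stay as it is.
2. On Wednesday afternoon, I will clean and mark six floor patches of 0.1 m² each, spread around the cage.
3. I will soak a sponge, fit it into a 16 cm Petri dish and top it with filter paper. Before dusk, it goes beside the bricks, where I can reach it from the door.
4. I will aim the lamp tightly at the paper, just brightly enough to distinguish it, and leave it on.
5. On Thursday morning, I will take out the dish, turn the lamp off and count. My patches cover a tenth of the floor, so the share captured is dish eggs ÷ (dish eggs + 10 × patch eggs).
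6. After three days, I will check hatching in about 200 eggs, hoping for the 85–90% an established colony can achieve.

Nobody has established the right colour or intensity, and the approach comes from a single facility's experience. Over the coming collections I will rotate through a few settings, including off, and settle on the lowest that puts most eggs on the paper. If none does, I will try covering the panels with something matte.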